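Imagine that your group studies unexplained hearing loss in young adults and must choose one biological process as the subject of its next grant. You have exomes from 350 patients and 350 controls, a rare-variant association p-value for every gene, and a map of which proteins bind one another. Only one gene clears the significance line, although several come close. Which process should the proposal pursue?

An underpowered test still places many causal genes near the top of its ranking. They sit among lucky null genes, and connectivity helps tell the two apart. HotNet2 does that sorting, but essentially only among genes you give heat, so your grant topic rests on that choice.

Here is the recipe. Rank the m p-values in increasing order and multiply each by m divided by its rank. A gene's q-value is the smallest such number at its rank or later. Take network genes with q under one half. Usually you won't reach twenty, and then you take the network's first twenty anyway. Heat them with −log p, leaving everything else cold.

Why not insist on significance? You would have one gene and nothing to connect. Why not take a hundred? You could build your proposal around a module that is mostly noise.

Compare all four δ outputs before choosing a process. This advice rests on simulations with well-connected causal genes, so also shuffle patient and control labels, redo everything including selection, and see how often equally convincing modules appear.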